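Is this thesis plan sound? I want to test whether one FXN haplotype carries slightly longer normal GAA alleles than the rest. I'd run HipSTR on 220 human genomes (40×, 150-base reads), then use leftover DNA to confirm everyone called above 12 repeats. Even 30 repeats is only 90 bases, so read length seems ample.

You're confirming only people already called long. At this Alu-embedded repeat, HipSTR often drops the longer normal allele even when it fits in a read, so those carriers would never reach your follow-up. ExpansionHunter has sizing trouble here too.

Keep the short reads for SNP haplotypes. Get lengths from nanopore-sequenced long-range amplicons, with about 3,000 spanning reads each, one basecalling model and TRGT. Check some by fragment analysis before claiming exact counts, as depth won't cure bias. Above all, change the plan so that all 220 people get amplicons.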